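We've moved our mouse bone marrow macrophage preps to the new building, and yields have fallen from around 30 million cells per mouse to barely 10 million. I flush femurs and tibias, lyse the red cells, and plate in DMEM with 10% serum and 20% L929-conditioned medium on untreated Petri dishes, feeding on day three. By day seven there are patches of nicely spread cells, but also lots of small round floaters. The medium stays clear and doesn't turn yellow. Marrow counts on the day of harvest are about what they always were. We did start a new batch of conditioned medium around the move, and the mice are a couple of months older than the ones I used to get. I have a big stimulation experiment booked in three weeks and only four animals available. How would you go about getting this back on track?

The new L929 medium is probably low in M-CSF. Slightly older mice shouldn't cost you two thirds of your yield.

Harvest one mouse now and compare the new batch at 20% and 30% with recombinant M-CSF at 25 ng/mL, plus old batch if any remains. Plate about 4 million cells per 10 cm dish, feed on day three, and freeze spare marrow in 90% serum with 10% DMSO.

If recombinant rescues the day seven yield, use it for the whole experiment. If everything struggles, check the incubator's CO2, temperature and humidity independently, then try another serum lot and test for mycoplasma, which leaves medium clear.

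Harvest the other three mice eight days before stimulation, allowing an overnight rest after replating, and confirm differentiation with F4/80 and CD11b.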